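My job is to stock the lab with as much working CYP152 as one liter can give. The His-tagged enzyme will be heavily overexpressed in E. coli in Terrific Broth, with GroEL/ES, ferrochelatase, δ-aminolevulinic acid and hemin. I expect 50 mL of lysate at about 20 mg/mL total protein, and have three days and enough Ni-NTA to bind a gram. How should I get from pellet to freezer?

Overloading the column isn't a concern, since the resin's capacity matches all the protein in the lysate.

I'm less sure about treating ingredients put into a culture as proof of a finished product. Cells can accumulate a protein without equipping every copy with its cofactor, and purification by a tag won't reveal the difference.

For CYP152s, heme can be missing from roughly half the molecules despite everything in this recipe. The reason isn't known. If I hurried to the column, I could get a handsome band and still miss about a third of the holoenzyme available to me.

The useful fact is that much of this apoprotein binds hemin in lysate, and the gain outweighs overnight losses. I'll clarify, precipitate nucleic acids with 0.1% polyethylenimine, spin, and measure protein. At 0.02 mg hemin per mg, my expected 1,000 mg calls for 20 mg. I'll dissolve it freshly in a little dilute NaOH, add it dropwise and check the pH. After 16 hours, for which cold and darkness seem sensible, I'll spin, purify and desalt. I expect occupancy near 75%, and since a second incubation adds nothing, I'll measure heme and activity and then freeze it.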